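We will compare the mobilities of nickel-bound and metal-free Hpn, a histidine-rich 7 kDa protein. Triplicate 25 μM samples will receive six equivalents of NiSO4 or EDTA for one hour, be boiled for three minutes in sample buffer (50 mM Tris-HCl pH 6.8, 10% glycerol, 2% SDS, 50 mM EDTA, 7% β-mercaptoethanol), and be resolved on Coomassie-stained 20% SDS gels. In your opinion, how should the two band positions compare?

The two bands should run at essentially the same position, because both samples will probably be metal-free by the time you load them.

The deciding ingredient is the 50 mM EDTA in the sample buffer. Six equivalents of nickel on 25 μM protein is only 150 μM, so the chelator is in roughly 300-fold excess, give or take the dilution on mixing. Boiling in SDS and mercaptoethanol would not necessarily remove all the metal by itself, since a dense run of histidines can coordinate nickel without a folded structure. However, EDTA binds nickel many orders of magnitude more tightly than Hpn does, even at pH 6.8, and three minutes of boiling should overcome nickel's fairly slow ligand exchange. The metal is unlikely to return to the protein during the run.

Both bands may appear well away from the 7 kDa position because of Hpn's unusual composition, but that anomaly will be shared. Matching positions would therefore tell you nothing about whether bound nickel changes mobility.

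To make the intended comparison, omit EDTA from the sample buffer, keep it out of the gel and running buffer, and use it only to prepare the metal-free sample. Include unboiled samples without reducing agent, and run a native gel alongside. If a shift appears, confirm that the shifted band contains nickel, for example by ICP-MS of the excised band against a blank gel slice.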